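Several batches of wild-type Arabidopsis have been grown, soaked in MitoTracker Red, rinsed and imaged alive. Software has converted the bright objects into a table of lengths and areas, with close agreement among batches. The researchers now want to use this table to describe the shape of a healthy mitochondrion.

Each recorded length arises in stages: an organelle has a native length, it encounters dye, and its fluorescence becomes an outline. Represent this as D = N × S × I, where N is native length, S is physical change from staining, and I is distortion in the dye image. MitoTracker Red can push D above N. Batches share S and I, so their agreement tests neither.

To remove both factors, measure unstained plants with a stable mitochondrial protein reporter. This estimates N, provided a differently targeted reporter agrees.

To isolate S, stain some reporter seedlings and mock-stain others, matching handling, cell layer and illumination. Segment only the reporter signal, and average seedling medians. Then S = stained / mock, and percentage bias is 100 × (S − 1). Resample seedlings for a confidence interval.

To isolate I, divide dye length by reporter length within stained cells. Here S cancels, which explains why perfect overlap cannot vindicate the dye.

The evidence is narrow and the cause unsettled, so determine both factors under your own conditions.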